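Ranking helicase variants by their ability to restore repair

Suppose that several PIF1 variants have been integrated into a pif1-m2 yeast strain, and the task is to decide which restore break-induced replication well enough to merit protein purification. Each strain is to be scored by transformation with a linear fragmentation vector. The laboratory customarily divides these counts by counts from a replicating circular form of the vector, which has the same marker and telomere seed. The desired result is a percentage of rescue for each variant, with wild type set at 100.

A rescue score is only as reliable as the efficiencies from which it is built, and here the customary denominator can distort them. A circle that retains a telomere seed may give no colonies in pif1-m2, although it has no break to mend. The baseline efficiency is then undefined. If a few colonies appear, the baseline is inflated. Variants might also restore the circle's yield to different degrees, so that a real gain in repair is cancelled by a gain in the denominator and the ranking changes.

Begin by selecting a CEN/ARS plasmid with the same marker and no telomeric DNA. Pilot it alongside the customary circle in all strains. This check matters because the failure is known from just one vector in S288C, its mechanism is unproven, and other alleles may behave differently. Plate the whole pif1-m2 transformation for the seed-bearing circle, and find countable dilutions for the others.

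Read the raw counts first. Loss of both circles suggests poor competence or faulty selection. Loss of only the seed-bearing circle in a mutant suggests incompatibility and is no measure of repair. A seedless version of the same backbone can test the cause.

Next, transform portions of each competent preparation with 100 ng of linear vector or 100 ng of seed-free plasmid. Divide each count by its fraction plated, and calculate E as the corrected linear count over the corrected seed-free count. Include wild type and unrescued pif1-m2 in each of at least three independent experiments. Archived wild-type values cannot define full rescue, because changing the control plasmid shifts the efficiencies.

Finally, calculate within each experiment:

Percent rescue = 100 × [E(variant) − E(pif1-m2)] / [E(wild type) − E(pif1-m2)].

Use the measured mutant baseline, since pif1-m2 may retain some repair. Rank variants by mean rescue, and treat differences smaller than the variation between experiments as unresolved.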